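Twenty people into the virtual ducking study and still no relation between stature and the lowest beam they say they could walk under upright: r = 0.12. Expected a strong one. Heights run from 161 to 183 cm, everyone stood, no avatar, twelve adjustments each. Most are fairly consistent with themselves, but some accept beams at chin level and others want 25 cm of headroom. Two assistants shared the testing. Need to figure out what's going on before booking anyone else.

My best bet is that virtual eye height isn't following real eye height. With a fixed camera height, or recentring to a preset level, everyone gets the same view and picks roughly the same beam. Tall people then seem reckless and short people cautious, while each stays consistent. That alone explains only about 22 cm of a headroom spread of over 45 cm, though, so my second suspect is floor calibration varying between sessions or assistants. Third is the instruction: "just clear" and "comfortably clear" invite different margins, although neither should produce chin-level settings. The sample makes r imprecise (roughly -0.3 to 0.5), but can't explain those settings either.

I'll start by plotting raw beam settings against stature, marked by assistant and date, and doing the same for camera height above the virtual floor, if logged. Camera height should run about 11 to 12 cm below stature. A flat line means a fixed viewpoint, while clusters or jumps mean calibration. Correct camera heights with an assistant difference in settings point to wording. I'll also check that participant IDs match across files and that the logged height is the beam's underside.

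Next, each assistant should independently set up and run the same short and tall colleagues while I watch. A controller on the real floor should read zero, and camera height should match a tape measure within about 2 cm. The fixes are a floor-level tracking origin with no added offset, that floor check every session, and one script asking for the lowest beam that would just miss the head when walking upright in shoes.

If camera heights were saved and settings follow them, the first twenty can be analysed relative to rendered eye height. Otherwise they become a pilot. If setup and wording both check out, I'll bring back five or six people, including the extremes, to judge a real beam. Sensible answers there would justify adding a short walk around the virtual room before testing. Perceived eye level can sit well away from camera height, so I'll also have them set a line at the virtual beam's distance to their eye level and see whether their beam settings follow it. Bookings can wait until the two-colleague check passes.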